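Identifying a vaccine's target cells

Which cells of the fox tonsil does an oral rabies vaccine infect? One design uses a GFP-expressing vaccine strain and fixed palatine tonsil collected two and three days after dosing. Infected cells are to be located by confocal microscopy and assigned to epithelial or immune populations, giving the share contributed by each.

The signal used to select cells determines which ones ever get classified. In this tissue, some cells carry viral nucleoprotein (N) but no detectable GFP. Micrographs, as yet unsupported by counts, suggest that N increasingly predominates on days 2 and 3. Selecting only green cells could thus leave part of the infected population out.

Build the candidate list from N immunostaining, with positivity defined against uninfected sections imaged identically. Enter GFP separately, as a tentative indicator of active viral gene expression. Then tabulate epithelial and phagocyte markers for double-positive cells and for N-only cells, noting whether each cell is intact and contains inclusions.

Identification matters because selection by N has not been shown to be more accurate. A phagocyte might acquire N by engulfing infected material and be mistaken for a target cell. Position cannot settle this: N-positive cells lie mostly in the epithelium, but immune cells enter it too.

Among N-only cells, accept intact epithelial cells with inclusions as vaccine targets, even though replication may have ended. Give phagocytes and fragments their own categories.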